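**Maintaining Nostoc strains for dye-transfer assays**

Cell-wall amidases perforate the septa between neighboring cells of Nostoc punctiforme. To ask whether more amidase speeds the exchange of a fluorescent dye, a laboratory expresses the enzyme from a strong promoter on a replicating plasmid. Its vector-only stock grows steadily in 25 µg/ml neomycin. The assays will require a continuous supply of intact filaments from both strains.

Expect that the amidase strain may sustain only 2 to 3 µg/ml, about a tenth of the stock's dose. Strong selection probably favors extra plasmid copies, making a harmful protein lethal. Halve the neomycin stepwise from 25 to about 0.8 µg/ml, including plasmid-free controls. Passage each culture several times, rejecting doses at which pelleted samples leave blue or pink liquid, a sign of lysis. First-passage growth can suggest a dose around four times too high. These ratios are tentative outside Fremyella, so use whichever dose proves stable, and confirm the plasmid and overexpression there.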